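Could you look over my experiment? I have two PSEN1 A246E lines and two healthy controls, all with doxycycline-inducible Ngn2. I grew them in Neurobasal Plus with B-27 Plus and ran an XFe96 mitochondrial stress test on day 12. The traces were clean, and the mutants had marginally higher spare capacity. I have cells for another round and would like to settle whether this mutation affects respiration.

Your first run leaves the question open, because antioxidant-rich medium can make vulnerable neurons look healthy. Here is what I would do next.

1. Change the supplement, which matters most. At doxycycline withdrawal on day 5, give all four lines 2% B-27 minus antioxidants as your primary condition, renewing the medium every three days.

2. Carry matched wells in complete B-27 with everything else identical. Findings across labs are inconsistent, and this checks whether antioxidants matter in your hands.

3. Seed plates for both day 12 and day 20. A deficit can emerge by day 12 when miR-9/9* and miR-124 are co-induced, but your Ngn2-only neurons may need the later date.

4. Inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A. Subtract the final rate from the FCCP and last baseline rates, then divide maximal by basal.

5. Check nuclei, maturation markers and the CellROX-positive fraction. Should controls suffer, shorten the antioxidant withdrawal for all four lines equally.

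If the mutants fall behind, describe them as vulnerable under reduced antioxidant support.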